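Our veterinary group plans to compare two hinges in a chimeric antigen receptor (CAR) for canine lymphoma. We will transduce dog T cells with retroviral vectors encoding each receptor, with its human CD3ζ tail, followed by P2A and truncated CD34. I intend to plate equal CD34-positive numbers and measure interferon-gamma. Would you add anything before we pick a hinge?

Yes, look at each CAR protein first, because CD34 shows only transduction. In human T cells, one retroviral CAR linked to P2A-CD34 is poorly expressed despite good staining, which mimics a bad hinge. That may or may not extend to your dog cells.

Run an anti-CD3ζ western blot on both exact constructs, at equal protein and similar CD34 percentages, beside untransduced cells. Normalize on CD34 if the CAR bands are comparable. If one is missing or much weaker, drop the cassette from both, confirm expression and pick your hinge from that comparison.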